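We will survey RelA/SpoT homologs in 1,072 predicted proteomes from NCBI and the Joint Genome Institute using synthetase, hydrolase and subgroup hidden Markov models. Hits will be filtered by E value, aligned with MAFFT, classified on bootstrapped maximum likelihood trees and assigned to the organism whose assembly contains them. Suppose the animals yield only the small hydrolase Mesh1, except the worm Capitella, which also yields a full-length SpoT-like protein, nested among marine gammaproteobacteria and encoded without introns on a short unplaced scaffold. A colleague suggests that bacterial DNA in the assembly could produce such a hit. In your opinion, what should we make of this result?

Your colleague is very probably right. Treat the SpoT-like sequence as a likely bacterial contaminant, and do not count it as a Capitella gene on this evidence.

The pipeline assigns each protein to whichever assembly contains it, so it cannot distinguish the worm's DNA from that of its gut contents, surface bacteria or symbionts. A strong E value and good bootstrap support establish what the protein is, but not whose genome encodes it.

Every feature of this hit fits contamination. It nests among marine gammaproteobacteria, which are just the organisms likely to accompany a marine sediment worm. It lacks introns, sits on a short scaffold with no demonstrated link to a worm chromosome, and has no counterpart in the other animals. A recent horizontal transfer could give the same tree and lack introns too, but that is a much rarer event than stray bacterial DNA entering an assembly.

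Check whether neighbouring genes are bacterial, especially gmk, rpoZ or recG, which commonly lie near spoT in this group. Compare the scaffold's GC content and read depth with those of secure worm scaffolds. A claim of transfer would need long reads or junction PCR joining the gene to unmistakable worm sequence, ideally in independently collected animals.

Without that linkage, flag the hit and exclude it from the animal tally. The supported finding is that Mesh1 is the only family member in the animals surveyed.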